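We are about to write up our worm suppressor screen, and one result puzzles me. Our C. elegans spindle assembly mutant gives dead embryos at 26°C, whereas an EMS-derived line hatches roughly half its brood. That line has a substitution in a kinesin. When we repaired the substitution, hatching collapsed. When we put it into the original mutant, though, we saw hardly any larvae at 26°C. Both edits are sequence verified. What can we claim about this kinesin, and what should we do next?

Hatching requires a minimum level of function, so embryos can be substantially improved and still score as dead. Your repair experiment shows that the EMS line needs the substitution. Other variants may supply the remaining help at 26°C, although that is an inference until you identify them.

To see what the kinesin allele does alone, ease the temperature a little. Take the original mutant through 25.5°C, 25°C and further half-degree drops until larvae start appearing. Decide on that span, including 26°C, in advance. At each setting, assay the original mutant, EMS line, repaired line and two independent knock-ins side by side. Match the age at shift and its duration, and log temperature at the plates, because the informative range may be very small.

Score each mother's hatched fraction, compare strains within settings, and publish the full series. Also test the substitution in wild type. If it costs viability, the double mutant's expected value is the two single-mutant viabilities multiplied together.

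If knock-ins exceed expectation on cooler plates, you can claim partial suppression by the allele itself. Imaging spindles would strengthen that claim.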